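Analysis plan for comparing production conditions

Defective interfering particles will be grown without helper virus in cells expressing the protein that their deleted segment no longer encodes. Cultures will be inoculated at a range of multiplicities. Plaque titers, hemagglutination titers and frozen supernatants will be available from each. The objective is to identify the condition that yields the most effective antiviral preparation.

Conditions will be ranked by interference, calculated as log10(untreated yield / treated yield) after challenging non-complementing cells at multiplicity 0.01. Yields will be measured by plaques on non-complementing cells. Production titers will serve only as support, because complementation makes the defective segment dispensable, and particles without it may accumulate after very small inocula while titers remain normal.

Replicate RT-qPCR will give deletion-junction copies divided by the mean copies of two essential segments. A declining ratio with consistent references will be reported as suspected segment loss, since bulk RNA provides only indirect evidence.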